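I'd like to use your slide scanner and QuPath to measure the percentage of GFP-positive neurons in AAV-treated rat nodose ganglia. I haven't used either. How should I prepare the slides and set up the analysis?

I'd stain cryosections for GFP and a pan-neuronal marker, outline neurons using that marker, and then classify them by GFP intensity. Take one treated and one untreated ganglion through the whole process first.

Perfuse with 4% paraformaldehyde, postfix for about two hours, and sink in 30% sucrose before embedding in OCT. Cut 12 to 14 µm longitudinal sections onto charged slides, keeping left and right separate. The nodose adjoins the jugular ganglion, so decide whether to include it. Sample every fifth section from a random start to avoid counting cells twice.

Chicken anti-GFP at about 1:1,000 overnight with a 488 secondary, HuC/D in far red, and DAPI work well together. NeuroTrace is a quicker neuronal counterstain, though it also labels glia. Include untreated and no-primary controls, use antifade mountant and #1.5 coverslips, and let the slides set before cleaning and loading them.

When booking, ask for a walkthrough and confirm the scanner's filters and file format. Scan at 20x, focusing on the neuronal channel, with several focus points per section. Set exposures so your brightest sample doesn't saturate, then keep them fixed. If sections are uneven, use a short z-stack.

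In QuPath, create a project, import the original files as fluorescence images, and annotate the neuron-rich areas. The built-in cell detection is designed for nuclei and, on DAPI, will pick up satellite glia, so use the Cellpose extension on HuC/D, starting with a diameter of about 30 µm converted to pixels. Keep profiles with a visible nucleus. Create a single measurement classifier on mean GFP, with the threshold around the 99th percentile of untreated neurons, then run it as a script across the project and export the counts.

Check five or so sections against blinded hand counts. Look for bright GFP neurons left without an outline too, since very heavy expression can weaken NeuroTrace in mouse DRG and might affect your counterstain. Add any with a visible nucleus to both the positive and total counts. If detection is poor, the Points tool is perfectly adequate for a small study. Aim for at least 500 neurons per ganglion, and treat each rat as one replicate.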